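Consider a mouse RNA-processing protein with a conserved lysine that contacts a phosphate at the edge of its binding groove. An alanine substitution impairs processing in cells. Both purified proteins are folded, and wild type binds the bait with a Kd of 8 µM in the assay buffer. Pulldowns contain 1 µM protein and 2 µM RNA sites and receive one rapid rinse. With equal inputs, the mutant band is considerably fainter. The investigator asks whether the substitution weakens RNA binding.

A pulldown can conceal the loss of one backbone contact when many other contacts maintain tight binding and reagent concentrations lie far above Kd. Here the wild-type Kd of 8 µM exceeds both concentrations. Binding is already marginal, so band strength responds to affinity and the ordinary reading applies: the fainter band indicates weaker binding.

First, confirm the working range. With total protein P and total sites R, the bound fraction is

f = [S − sqrt(S² − 4PR)]/(2P), where S = P + R + Kd.

Wild type is about 18% bound before rinsing. A threefold increase in Kd would lower this to about 7%, and a tenfold increase to about 2%. Even a modest change should be visible.

Second, treat the samples identically. Without rebinding, the fraction surviving a rinse of duration t is exp(−koff × t), where koff is the dissociation rate. Weak complexes often dissociate quickly, so match the timing, temperature and buffer closely. Faster dissociation of the mutant would widen the difference.

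Third, quantify the bands within the linear range of the stain. Subtract the signal from beads without RNA, divide by the corresponding input, and compare mutant with wild type across independent repeats.

Fourth, report that the substitution reduces RNA binding under these conditions. Equal inputs and intact folding remove two common alternative explanations. Do not convert the band ratio directly into a Kd ratio, because both capture and rinsing contribute to it. The binding defect may explain the cellular phenotype, although an exposed lysine could also contact a protein partner.

Finally, verify the size of the effect. Outcomes for single-contact mutants differ among laboratories, and no general rule replaces a measurement. Titrate each protein against trace labeled RNA, extending well above its Kd if solubility permits. A solution assay such as fluorescence anisotropy suits complexes this weak.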